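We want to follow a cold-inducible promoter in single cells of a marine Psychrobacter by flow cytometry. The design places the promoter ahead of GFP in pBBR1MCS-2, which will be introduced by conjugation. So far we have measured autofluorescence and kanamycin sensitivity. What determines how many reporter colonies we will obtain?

Each colony requires delivery followed by maintenance, so approximately:

Colonies = recipients plated × P(delivery) × P(maintenance after delivery).

Optimizing mating improves only delivery. Because pBBR1MCS-2 can fail to replicate in Psychrobacter, the last factor, and hence the product, may be zero. Adding a native Psychrobacter plasmid's replication module can raise that factor.

Therefore, lacking a proven vector, begin with a native-replicon shuttle. Outcomes vary between laboratories, and plain pBBR1MCS-2 works in at least one strain, so compare both empty vectors in your recipient. Confirm intact plasmid and retention before building the fusion.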